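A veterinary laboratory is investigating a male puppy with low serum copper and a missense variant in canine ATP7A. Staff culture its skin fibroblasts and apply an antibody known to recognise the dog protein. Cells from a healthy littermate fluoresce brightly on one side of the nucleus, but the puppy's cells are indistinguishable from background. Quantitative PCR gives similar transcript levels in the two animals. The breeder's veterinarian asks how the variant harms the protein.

Images like these arise because ATP7A normally gathers in the trans-Golgi network, where its local concentration lifts the fluorescence above background. Brightness thus reflects position as well as amount.

**Question 1. Has the puppy's protein been degraded?**

The images cannot tell us. Even normal protein becomes barely visible when copper disperses it. With a normal transcript, the better working hypothesis is that ATP7A is present but does not stay at the Golgi. Support for this comes from a small number of human lines, so it needs direct testing in the dog.

**Question 2. How should the laboratory separate the possibilities?**

It should repeat the staining with a Golgi marker under two separate treatments, bathocuproine disulphonate chelation and copper loading, including littermate cells and an ATP7A-deleted canine control. A Golgi signal that copper clears shows regulated trafficking, whereas one that copper cannot shift shows trapping.

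If neither treatment gives a signal, the case remains open and the essential test is a Western blot with those same controls. A band as strong as the littermate's shows that the defect lies in localisation. Saying exactly where the protein has gone would take fractionation or surface labelling.

**Question 3. What follows if the band is weak, and how is activity tested?**

Staff should confirm the transcript level and sequence RT-PCR products across the variant exon, because normal qPCR does not exclude exon skipping. If the RNA passes both checks, instability becomes the suspect. They should then blot cells kept at 30 °C next to cells kept at 37 °C. Extra protein at 30 °C points towards faulty folding.

Whatever the band shows, they can express the variant cDNA in yeast without the Ccc2 copper pump, with normal canine cDNA as a control, and check both expression and growth when iron is scarce. Rescue bypasses splicing, so it does not prove that the puppy makes active ATP7A, nor does it predict the response to copper treatment.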